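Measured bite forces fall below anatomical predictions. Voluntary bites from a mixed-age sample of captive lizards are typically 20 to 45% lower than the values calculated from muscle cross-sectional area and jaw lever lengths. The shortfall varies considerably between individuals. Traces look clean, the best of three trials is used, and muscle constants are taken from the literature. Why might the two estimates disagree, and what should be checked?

The likeliest explanation is that many of the bites are submaximal, with the borrowed constants adding a general offset. A half-hearted bite still gives a clean trace, and three trials are few for a tame lizard. A wrong constant alone would not explain the differences between individuals.

Check effort first by retesting about ten animals, including the best and worst performers. Warm them to their preferred body temperature, confirm it, and elicit five defensive bites, a minute or more apart, on each of two or three days. Cover the plates with leather, since hard metal discourages biting. If the maxima climb, extend that protocol to the whole sample.

Gape and bite position come next, especially with mixed ages. A fixed plate spacing opens small jaws wider and can stretch the muscles beyond their best length, whereas the calculation usually assumes peak tension. The best angle may itself shift with size, though, so the adults could be the ones further from their optimum, and correcting everyone with one force-angle curve could worsen a size bias. Try three or four spacings in small and large animals, then test each size at its best. Film from the side and use the actual distance from jaw joint to tooth contact in the prediction. Calibrate with weights at that same spot on the plates.

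Then examine the model. Commonly used muscle stresses run from about 25 to 40 N per square centimetre, enough to account for much of the average gap. Check that area comes from fibre length rather than whole muscle length, and that pennation and lines of pull are included. If the anatomy came from other specimens, adult or wild proportions may not suit young or captive animals.

The quickest way to separate these is to plot the ratio of measured to predicted force against head length and against variation among trials. Low, erratic readings suggest effort, a size trend in either direction suggests gape or anatomical scaling, and a uniform offset suggests the constants. If doubt remains, stimulate the jaw muscles of a few anaesthetised animals at their best gape. Reaching the prediction implicates behaviour, while still falling short points to the model.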